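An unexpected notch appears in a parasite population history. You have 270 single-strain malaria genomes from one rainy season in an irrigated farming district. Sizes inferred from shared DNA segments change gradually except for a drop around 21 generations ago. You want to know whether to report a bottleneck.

Suspect immediate relatives. Even accurately called segments younger than 1.5 generations can contribute to this IBDNe notch. Excluding them greatly reduces it in simulations, but real segments are undated. Keep hmmIBD's cutoff near 2 cM, because raising it retains them and worsens older estimates.

Instead, divide pairwise shared length by map length and refit after pruning at several levels down to 0.25. This unvalidated proxy can inflate recent sizes, and labs' results conflict, so check it on matched simulations with smooth histories. Claim a bottleneck only with independent support.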